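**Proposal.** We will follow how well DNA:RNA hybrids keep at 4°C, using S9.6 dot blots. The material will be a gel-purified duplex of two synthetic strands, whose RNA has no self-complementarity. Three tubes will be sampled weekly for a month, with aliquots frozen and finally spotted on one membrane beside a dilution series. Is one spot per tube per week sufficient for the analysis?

**Review.** Drift between blots is no concern with a single membrane.

Reading a broad detector as one substance overestimates it if something else detectable is present, as when calipers count cheek muscle as mouse tumor. In bacterial DNA, double-stranded RNA can escape RNase A, bind S9.6 and mimic rescue by RNase HI. Such samples need RNase III, with only the RNase H-sensitive signal counted.

That requires RNA able to pair with RNA. Your sole RNA strand cannot, and no cellular material is involved. Keep the schedule, spot the aliquots directly, and read the remaining hybrid from the dilution series, treating the tubes as replicates.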